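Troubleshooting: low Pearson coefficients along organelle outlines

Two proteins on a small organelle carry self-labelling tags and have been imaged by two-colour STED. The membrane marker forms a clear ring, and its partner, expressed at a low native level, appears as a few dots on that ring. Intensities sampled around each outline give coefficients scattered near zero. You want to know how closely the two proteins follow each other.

The telling detail is those few dots. They show the partner's location, but their positions largely reflect chance labelling and detection, which pulls correlation towards zero.

Put HaloTag, which usually labels more densely than SNAP, on the membrane marker and image it by STED. Fuse the scarce partner to GFP and record it confocally, collecting more molecules per spot. Trace the STED ring and correlate both intensities along it. The result has confocal resolution. This preference rests on observed signal quality, so check that GFP profiles repeat between frames at your lowest expression.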